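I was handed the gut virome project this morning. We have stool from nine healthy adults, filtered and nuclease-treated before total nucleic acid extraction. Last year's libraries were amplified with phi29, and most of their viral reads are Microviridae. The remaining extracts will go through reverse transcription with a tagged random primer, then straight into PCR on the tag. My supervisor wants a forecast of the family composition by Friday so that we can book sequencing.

A hasty forecast would have Microviridae collapsing because phi29, which favors their small single-stranded DNA circles, is gone. That could be too low by tenfold or more.

Our new protocol is sequence-independent single-primer amplification (SISPA). It has no second-strand step, but does it need one? Reverse transcriptase copies DNA, and single strands accept primers while duplexes stay closed. Leftover primer could then add the second tag during PCR. Its maximum concentration is the reverse transcription concentration times the transferred volume, divided by the PCR volume. Ours is 2.5 µM × 6 µl / 50 µl = 0.3 µM, which is plenty. That mechanism is untested, but this workflow does recover single-stranded DNA viruses from enriched stool.

I will therefore forecast a similar or somewhat higher Microviridae share for each donor. I must also explain that agreement cannot rule out an artifact, since both methods may share a bias.

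The evidence is thin and labs report mixed results, so I will pilot a few paired extracts and check unamplified aliquots by quantitative PCR for Microviridae and double-stranded phages.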